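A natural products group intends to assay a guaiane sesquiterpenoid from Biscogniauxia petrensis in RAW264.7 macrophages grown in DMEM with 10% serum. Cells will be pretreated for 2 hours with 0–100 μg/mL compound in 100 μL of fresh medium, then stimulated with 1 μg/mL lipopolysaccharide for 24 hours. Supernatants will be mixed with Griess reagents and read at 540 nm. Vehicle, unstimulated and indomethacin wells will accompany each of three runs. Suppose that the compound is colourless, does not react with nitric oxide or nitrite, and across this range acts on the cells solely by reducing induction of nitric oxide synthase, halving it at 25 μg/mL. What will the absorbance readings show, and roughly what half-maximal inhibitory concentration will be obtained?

Lipopolysaccharide induces nitric oxide synthase, and the resulting nitric oxide oxidises to nitrite, which accumulates in the medium. Griess reagents convert nitrite to a pink azo dye whose absorbance at 540 nm is proportional to its concentration. Cell death would also lower nitrite, but this compound acts solely on enzyme induction, so that explanation does not apply, and it does not interfere with detection.

Unstimulated wells will therefore read near the medium blank, stimulated vehicle wells will read high, and absorbance will fall progressively with compound concentration. Since nitrite roughly tracks enzyme abundance, the signal above the unstimulated baseline will be halved, giving the half-maximal inhibitory concentration, at roughly 25 μg/mL.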